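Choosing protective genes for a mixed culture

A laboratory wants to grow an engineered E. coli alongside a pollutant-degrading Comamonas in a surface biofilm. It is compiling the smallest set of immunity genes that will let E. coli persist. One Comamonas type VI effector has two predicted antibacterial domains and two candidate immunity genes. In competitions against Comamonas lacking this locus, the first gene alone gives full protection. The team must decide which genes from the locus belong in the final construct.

The choice requires mapping in E. coli itself. A producer can resist a delivered, functional domain without its immunity protein, so a gene dispensable in kin may be essential in the partner.

Delete the attacker's antibacterial effectors to remove masking, keeping immunity genes and confirming Hcp secretion. Restore the full effector or each secreted single-domain truncation, with an empty-vector control. Compete these against E. coli carrying neither, either or both candidates, and compare log survivors. Keep every gene that protects against a truncation. If both domains kill E. coli, expect to need both genes.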